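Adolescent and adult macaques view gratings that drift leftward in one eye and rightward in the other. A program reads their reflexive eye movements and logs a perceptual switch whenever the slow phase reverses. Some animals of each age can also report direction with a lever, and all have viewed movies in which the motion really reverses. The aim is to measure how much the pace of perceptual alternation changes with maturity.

Consider how a logged count arises. In t minutes, an animal with true rate T experiences Tt switches. Suppose the program catches a fraction h, while blinks and stray movements add f false events per minute. The expected count is hTt + ft, so the measured rate is

M = hT + f.

The error is M − T = f − (1 − h)T. It is positive below T = f/(1 − h) and negative above, so slow animals read too fast and fast animals too slow. Because the relation is linear, correlation with reference counts can remain excellent.

For two groups sharing these errors, subtraction gives M2 − M1 = h(T2 − T1). Missing a quarter of switches therefore hides a quarter of the age difference. Rearranging gives

T2 − T1 = (M2 − M1)/h and T2/T1 = (M2 − f)/(M1 − f).

To obtain the coefficients, plot logged against lever rates for slow and fast animals of both ages, with the identity line. Count reference switches only between different exclusive percepts, midway through any mixed interval. The slope estimates h and the intercept f. Lever errors also flatten the slope, so verify it with the movies, whose reversals are known. Cross-check by pairing events in a window of about 1.5 seconds centered on the typical lag, discounting chance pairs.

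Nothing in this derivation required brief percepts to be lost preferentially. Test whether misses gather among closely spaced switches before altering the smoothing.

The subtraction did require shared errors, so compare h, f, blinks and tracking loss across ages. Extra false events in the faster group can widen the gap. Where errors differ, apply T = (M − f)/h separately to each group.

Finally, bootstrap animals through calibration and comparison, and present raw and corrected values. The model is an interpretation of limited evidence, so confirm that corrected macaque rates follow the identity line in held-out sessions. Its coefficients may also change when animals stop reporting.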